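A tube of protein dimers, freshly separated from monomers, may yield crystals today and none after days in the refrigerator. The two forms slowly interconvert, so the remedy is to separate afresh and use the protein promptly. Any mixture still able to react can become a different sample while it stands.

**Worked case**

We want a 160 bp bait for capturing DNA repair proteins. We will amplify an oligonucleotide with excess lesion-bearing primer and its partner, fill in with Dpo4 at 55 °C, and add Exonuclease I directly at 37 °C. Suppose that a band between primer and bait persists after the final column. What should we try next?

The digestion is also a waiting period for everything else in the tube, and whatever can still react will do so. As with the protein, a new species may have arisen after preparation seemed complete. Blaming incomplete digestion would waste more bait and enzyme.

The likely species is primer dimer. Cooling lets leftover primers pair briefly, and Dpo4, still active, extends them into duplexes. These do not revert as protein dimers do, and extra Exonuclease I, which needs single strands, is unlikely to help.

Gel-purify this batch, or repeat with a column immediately after bypass to remove polymerase and dNTPs. Add ThermoPol buffer to 1X before digesting for 4 minutes at 37 °C. Omit that column only when PCR leaves no detectable primer.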